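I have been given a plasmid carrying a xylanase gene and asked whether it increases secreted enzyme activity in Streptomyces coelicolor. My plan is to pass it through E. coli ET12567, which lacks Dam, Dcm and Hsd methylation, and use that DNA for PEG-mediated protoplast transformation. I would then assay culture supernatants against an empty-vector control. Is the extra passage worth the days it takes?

Stripping methylation is not always helpful, so I should check that I have a reason for it. It goes wrong in the methanotroph Methylotuvimicrobium alcaliphilum, where a plasmid that gives colonies by electroporation from TOP10F gives none from hosts lacking Dcm. For a poorly characterized recipient, I would try both sources in parallel.

S. coelicolor is a different matter. It is known to restrict methylated DNA, and unmethylated plasmid transforms it far more efficiently. Skipping the passage would cost me most or all of my transformants, and a host comparison would only tell me what is already clear.

I'll transform ET12567 with the xylanase plasmid and the empty vector separately, grow both under selection, and purify the DNA. After checking each by digestion, I'll mix it with protoplasts and PEG, plate on R2YE, and overlay with antibiotic after overnight regeneration. A sample without DNA will show any background, and several confirmed clones of each will go into the enzyme assay. The passage through ET12567 stays in the plan.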